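Heat fixation is meant to clear the natural gut glow that hides fluorescent labels in nematode worms. A dip in near-boiling water does this, though nobody knows how. The worm dies, yet labels anchored in membranes generally keep shining. A specimen can be ruined for one purpose and remain perfectly visible to an instrument.

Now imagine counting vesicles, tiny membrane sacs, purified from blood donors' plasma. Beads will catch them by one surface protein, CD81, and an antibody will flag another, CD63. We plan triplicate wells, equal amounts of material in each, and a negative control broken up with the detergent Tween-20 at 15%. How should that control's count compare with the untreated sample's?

The plan equates breaking an object with making it undetectable. But when an instrument responds to one small feature, the signal lasts as long as that feature does. The microscope needs no living worm, and the beads need no whole vesicle: a shred carrying both proteins will do. The control is therefore liable to read high, and a researcher might discard a working test.

The worms take us only that far, because vesicles add a twist of their own. Tween-20 can actually raise the count, nearly threefold at this concentration, probably because one sac becomes several detectable shreds. That figure rests on little evidence.

For a better-supported negative control, leave out the detergent and apply ultrasound for about 20 minutes, keeping the sample cool. Machines differ, so first try 0, 5, 10, 20 and 30 minutes on matching portions, and use the earliest time at which the count settles near that of a vesicle-free blank.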